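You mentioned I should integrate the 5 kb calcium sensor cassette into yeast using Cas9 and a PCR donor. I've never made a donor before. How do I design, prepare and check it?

The donor is simply your cassette, including promoter and terminator, flanked by sequence matching either side of the Cas9 cut. Choose a characterised integration site with a validated guide, and make sure integration destroys the guide target so Cas9 cannot cut again.

Order primers with 50 to 60 bases of genomic homology followed by about 20 that anneal to the cassette. Keep the arms close to the cut, and check their orientation on a map of the finished locus.

Run four 50 µL high-fidelity PCRs, each with 1 to 5 ng of plasmid template, for 30 cycles with a three minute extension. Calculate annealing temperature from the cassette-binding portions only. Confirm a single 5 kb band, then pool, treat with DpnI and column-purify. If there are extra bands, gel-purify under blue light.

Transform 1 to 2 µg with about 200 to 500 ng of Cas9 and guide plasmid using lithium acetate. A no-donor control should give far fewer colonies. Screen 8 to 12 colonies across both junctions, pairing a cassette primer with a genomic primer outside each arm. Sequence the whole insert in two positives, especially if the sensor contains two similar fluorescent proteins, which can recombine.

If integration is poor, extend the arms to about 500 bp by fusion PCR. It is also possible for a product this long to have incomplete ends despite looking the right size. To check, reamplify the diluted donor with 20-base primers matching the outer tips of the arms, and try making it with another polymerase if that fails.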